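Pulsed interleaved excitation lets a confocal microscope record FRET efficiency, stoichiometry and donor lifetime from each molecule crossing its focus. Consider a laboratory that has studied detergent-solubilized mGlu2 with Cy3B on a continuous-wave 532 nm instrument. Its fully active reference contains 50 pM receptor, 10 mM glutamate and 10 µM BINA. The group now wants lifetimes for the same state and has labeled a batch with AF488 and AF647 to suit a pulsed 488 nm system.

Prepare the new reference with 1 µM BINA, leaving glutamate at 10 mM. Although the pharmacology is unchanged, BINA contributes fluorescent background under 488 nm light. At 10 µM it outnumbers the receptor 200,000-fold, so even weak emission can obscure single molecules. With saturating glutamate, 1 µM leaves bursts distinguishable and still fully reorients the Venus flytrap domains.

Interleaving the lasers does not remove the problem, because the same pulse excites both the donor and the background. The extra photons can distort the fitted decay, and those in the donor channel lower apparent FRET and raise stoichiometry.

Use a tenfold weaker stock to preserve the solvent fraction. Record protein-free buffer with and without BINA at the working power, and confirm that its rate lies well below the burst-search threshold. For each channel, subtract background rate multiplied by burst duration from the raw counts.

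These blanks matter because the background is known only qualitatively, from one setup. To verify saturation, compare active fractions at both doses with a reorientation sensor on the green instrument.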